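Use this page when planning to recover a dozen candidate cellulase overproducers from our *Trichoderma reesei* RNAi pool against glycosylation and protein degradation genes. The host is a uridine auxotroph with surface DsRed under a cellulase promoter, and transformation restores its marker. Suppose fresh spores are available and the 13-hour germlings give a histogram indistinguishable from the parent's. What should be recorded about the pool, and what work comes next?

A hasty entry of "no hypersecretors" could condemn a useful pool, because this kind of library can contain them while its germlings look parental. The evidence is limited to one strain and reporter, and the cause is unsettled. Record only that the germlings overlap, and allow about an extra week for this workable but unoptimized recipe.

1. Grow fresh pooled spores for 24 hours in minimal medium with 2% glucose. Process a marker-matched parent alongside, because transformants might simply fare better on cellulose than the auxotroph.
2. Transfer one-tenth volume to minimal medium with 2% microcrystalline cellulose, and shake at 160 rpm for 72 hours. This is the key change, since a screen detects only differences present when it samples.
3. Digest the mycelium at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are abundant. Filter out debris so that it cannot clog the sorter.
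4. Compare library and parent within the same size gate. Protoplasts can remain fluorescent despite digestion and reveal a brighter subpopulation. If they overlap, try a later harvest, then assay random clones before giving up.
5. Sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol, which prevents bursting. Collect three times what you need, because about two-thirds can be lost. Aim for about 20 bright and 20 random survivors, as enrichment over random picking is not established.
6. Regenerate for 96 hours at 28 °C with gentle shaking, then transfer 10 µL to potato dextrose agar to recover colonies.
7. Induce clones and the matched parent for five days in flasks with 2% microcrystalline cellulose, and assay endoglucanase, since not every bright protoplast yields a better producer. Normalize to mycelial protein, because residual cellulose distorts dry weight.

Bank only clones that beat the matched parent. If bright clones do no better than random ones, screen the rest by assaying supernatants directly.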